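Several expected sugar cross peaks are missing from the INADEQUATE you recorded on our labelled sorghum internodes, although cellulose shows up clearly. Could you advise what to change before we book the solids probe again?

The first thing I'd change is probably the excitation. Clear cellulose with missing sugars suggests a cross-polarisation (CP) experiment, which favours rigid material and can miss mobile arabinose side chains, pectins and some mixed-linkage glucan. If the parameter sheet says CP, request a direct-excitation refocused INADEQUATE with a 2 s recycle delay. If it was already run that way, request CP to recover the rigid xylan.

The next possibility is signal loss during the echoes. Hemicellulose signals often decay faster than cellulose, so they can appear in a 1D spectrum yet vanish from the 2D. Ask us to compare echo half-delays from about 1.5 to 2.5 ms, with 80 to 100 kHz decoupling if the probe allows, optimising on the weak signals.

Hydration also matters, since drying broadens the matrix peaks. Send fresh or frozen, never-dried tissue if you can, or rewet dried material overnight and blot it before packing.

Finally, some sugars may be too scarce or poorly labelled. Mature sorghum has little pectin, mannan or xyloglucan, and INADEQUATE needs adjacent ¹³C atoms, so aim for about 90% enrichment or better. A sugar analysis will show what is realistic, as components at 1 to 2% are easily missed.

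Before booking, lower the contours on the existing spectrum and reprocess with more line broadening. Look for arabinose C1 at 108 to 110 ppm and xylose C5 near 64 ppm. Sorghum xylan is largely threefold, so expect its C4 nearer 77 than 82 ppm.

Then book an hour or two for three 1D spectra: CP, and direct excitation with 2 s and 30 s delays. Sharp peaks favoured at 2 s call for the direct experiment, while peaks present in CP but absent from a CP-INADEQUATE suggest echo losses. Absence from all three points to abundance or labelling.

Allow roughly a day per 2D. If shorter echoes don't help, use a 30 to 50 ms CP-PDSD, which avoids them altogether.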